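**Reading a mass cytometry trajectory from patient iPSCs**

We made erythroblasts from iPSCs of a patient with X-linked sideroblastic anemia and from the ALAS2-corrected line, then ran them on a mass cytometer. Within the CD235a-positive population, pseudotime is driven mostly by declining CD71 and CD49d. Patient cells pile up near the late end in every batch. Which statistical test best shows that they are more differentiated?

**Accepted answer**

First establish that late pseudotime means mature in these cells. When heme is scarce and iron accumulates, CD71 and CD49d can decline together in erythroblasts that remain immature. Metal tags measure the same proteins as fluorescent tags, so your trajectory inherits the problem. Neither the second marker nor another batch provides independent confirmation.

Save cells from the next run for May-Grünwald-Giemsa cytospins. Have a blinded colleague classify them from proerythroblast to orthochromatic, mainly by size and chromatin condensation. Compare those proportions across independent differentiations, and take your direction from them.

Also grow patient cells with 1 mM 5-aminolevulinic acid, and assess iron by Prussian blue and a labile iron probe. If heme and mature forms increase while ring sideroblasts decrease, heme deficiency was probably holding maturation back. For later molecular comparisons, harvest corrected cells early enough to look no more mature than the patient's, instead of matching pseudotime bins.

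The reversal has not been established across models, so yours may differ. Show both readouts, particularly if they disagree.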